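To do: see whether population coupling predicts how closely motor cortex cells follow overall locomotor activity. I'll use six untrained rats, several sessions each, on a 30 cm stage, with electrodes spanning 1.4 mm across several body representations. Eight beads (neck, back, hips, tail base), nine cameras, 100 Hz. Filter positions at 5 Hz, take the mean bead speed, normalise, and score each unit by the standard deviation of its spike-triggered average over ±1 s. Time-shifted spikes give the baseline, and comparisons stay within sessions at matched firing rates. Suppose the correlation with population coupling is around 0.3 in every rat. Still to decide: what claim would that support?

It would support the claim that motor cortex cells with stronger population coupling tend to follow overall locomotor activity more closely. The association is modest: a correlation of 0.3 accounts for roughly 9% of the variance, so it predicts any one cell's score only loosely.

Comparing within sessions at matched rates excludes session differences and firing rate as explanations, while shifted spikes show how much structure a spike-triggered average has by chance. Finding the same relationship in all six rats makes it convincing.

Could averaging the beads hide cells tuned to one body part or direction? Such a cell might score low, which would matter if the claim concerned movement coding of every kind. Here the quantity of interest is overall activity, and a cell that tracks it poorly ought to score low. Neck, back, hips and tail base also travel together when a rat walks, so their mean speed captures locomotion well.

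I'll keep the mean speed measure and report each rat's correlation, with the rat as the unit of replication.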